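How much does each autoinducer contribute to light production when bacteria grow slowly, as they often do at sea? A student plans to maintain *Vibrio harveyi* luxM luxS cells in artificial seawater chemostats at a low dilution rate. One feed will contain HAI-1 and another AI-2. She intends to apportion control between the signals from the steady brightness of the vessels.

Let V, H, A and M be light per OD600 with vehicle, HAI-1, AI-2 and the mixture. Apportioning control from single additions assumes that effects add, so that M − A = H − V.

This equality fails in one luxM luxS strain, at least, during mid-exponential growth in AB. There H is near A/1000, so additivity predicts a mixture barely brighter than A. At low AI-2, however, M is near 2A. Thus H cannot be trusted to predict HAI-1's contribution, and M must be measured.

Those proportions are not consistent between laboratories, and slow growth in seawater needs its own values. She should run all four feeds, trying 0.25 µM each of D-HAI-1 and AI-2, in three independent runs. Dilution rate, aeration and time since dosing must match, so that only the signals differ.

Then H/A compares the signals acting separately, and M/A gives HAI-1's effect with AI-2 present. She should report both, and credit HAI-1 with a role whenever M/A reproducibly exceeds one, however small H/A is.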